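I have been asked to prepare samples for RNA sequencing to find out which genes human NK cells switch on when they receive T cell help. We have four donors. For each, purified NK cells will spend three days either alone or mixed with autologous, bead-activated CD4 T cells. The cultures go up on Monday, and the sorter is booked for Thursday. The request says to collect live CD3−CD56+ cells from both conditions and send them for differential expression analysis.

The gene list will depend on which cells reach the tube, and that gate worries me. NK cells can pick up CD3 while touching activated T cells, and they can stain dimly for CD4 too. Strict exclusion could discard anywhere from a small share to over a third of them. Since help also needs contact, I would probably lose the very responders I want and flatten the expression differences. Magnetic CD3 depletion or a CD5 dump channel may do the same.

My most useful move is to mark the NK cells on Monday, while their identity is certain.

1. I will label them with CFSE before mixing, including the NK-only controls, and set up T-only wells.
2. On Thursday I will stain for viability, CD56, CD16, NKp46, CD3 and CD4, break up conjugates with EDTA and pipetting, and gate live singlets tightly.
3. I will take dye-positive cells, leaving room for dilution by division, and confirm their NK markers.
4. Only then will I plot CD3 against CD4. Negative and dim cells stay, and anything as bright as the T cells in that well goes. Events bright for both lineages are likely conjugates. A boundary from NK-only or fluorescence-minus-one controls would cut into real NK cells.
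5. I will use this gate in both conditions and record 1 − (strict count/inclusive count) for each donor, which is the fraction the requested gate would have lost.
6. After sorting, I want at least 95–98% of live cells to carry the label or NK markers, with under about 0.5% T cells or conjugates. These are working targets, and dim CD3 does not count as contamination.

The evidence is thin, with CD4 transfer and the expression bias both inferred. If the populations overlap, I will collect CD3-dim cells separately, check by microscopy that they are single, and compare their CD5, CD4 and CD40LG transcripts with sorted T cells. Borrowed protein should bring little T cell RNA.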